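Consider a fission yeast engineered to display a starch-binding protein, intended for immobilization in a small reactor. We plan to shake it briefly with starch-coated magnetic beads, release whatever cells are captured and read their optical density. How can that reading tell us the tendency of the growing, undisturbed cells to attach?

At fixed cell number, bead number and shaking, the blank-corrected reading is R = k × A × H. Here k converts captured cells to optical density, A is capture by undisturbed cells, and H is the factor introduced by preparation.

Washing cells and calling the result a baseline assumes H = 1. Yet in Saccharomyces cerevisiae displaying Als5p, one spin with gentle resuspension raises initial adhesion, giving H of about 1.7 even in the same medium. Our species and protein are untested, so pelleting counts as a possible influence of unknown size, and we cannot simply divide by 1.7.

Averaging washed replicates does not help either, since each contains the same product A × H. To isolate A, we remove the preparation step. The cells must then meet the beads in their growth medium, which must therefore supply the buffering.

So grow two or more cultures in a buffered medium suited to fission yeast, gently pipette triplicate aliquots, and add the starch beads directly. Use one short, fixed shaking period and report these never-centrifuged readings as the baseline.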